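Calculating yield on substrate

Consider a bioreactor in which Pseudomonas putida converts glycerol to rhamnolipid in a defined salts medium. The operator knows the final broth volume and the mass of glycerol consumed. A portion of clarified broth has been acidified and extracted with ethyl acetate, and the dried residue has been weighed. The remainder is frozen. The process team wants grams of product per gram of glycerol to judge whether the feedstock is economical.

The yield depends first on how much product reached the solvent. Broth that is too acidic, or not acidic enough, forms an interphase that appears to hold rhamnolipid among proteins. The residue may then understate production twofold or more, even though the water has been almost completely stripped.

Thaw the remaining broth and reserve a sample. Bring a measured portion to pH 3.0 with HCl, using NaOH if it falls lower. Shake five volumes with one of ethyl acetate for 30 minutes at room temperature and roughly 250 rpm, then centrifuge. Measure both layers, because some solvent dissolves in water, and retain any interphase.

Assay the untreated broth and both layers by HPLC, converting concentrations to masses. Recovery is organic mass divided by starting mass. Whatever appears in neither layer is provisionally assigned to the interphase.

Biological yield equals the untreated broth concentration times total broth volume, divided by glycerol consumed. Multiplying by recovery gives the extracted yield.

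Support for pH 3 is narrow. With another strain or medium, compare triplicates from pH 2 to 5 and adopt the value giving the best recovery and cleanest boundary.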